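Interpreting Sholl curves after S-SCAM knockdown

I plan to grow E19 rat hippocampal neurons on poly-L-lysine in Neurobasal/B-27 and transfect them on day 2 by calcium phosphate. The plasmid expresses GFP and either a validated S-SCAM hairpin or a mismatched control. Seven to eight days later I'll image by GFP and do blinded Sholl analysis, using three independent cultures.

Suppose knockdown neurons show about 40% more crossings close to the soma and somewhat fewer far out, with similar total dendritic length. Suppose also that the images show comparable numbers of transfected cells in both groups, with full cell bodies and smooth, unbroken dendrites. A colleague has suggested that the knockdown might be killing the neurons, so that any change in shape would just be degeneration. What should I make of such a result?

Your colleague's idea makes predictions you can check against these images. Degenerating neurons usually show beaded or fragmented dendrites, shrunken cell bodies and a net loss of arbor, and eventually they disappear. Retraction could explain fewer distal crossings, but it would hardly give 40% more proximal crossings with total length preserved. To drive the average, dying cells would have to make up a substantial share of those traced, yet yours look intact. Comparable cell numbers also argue against having selected an unusual set of survivors. A little death isn't excluded, but it is a very unlikely explanation for this shape.

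Both groups share the calcium phosphate exposure, GFP, medium and hairpin expression, so those stresses should largely cancel. GFP filling might not cancel if one plasmid expressed more weakly, since faint distal tips could be missed. However, that would remove measured length without adding proximal branches, so it doesn't fit either.

What the mismatched control cannot fully cancel is sequence-specific silencing of other transcripts. Validation shows that the hairpin lowers S-SCAM, but not that it lowers nothing else. Nothing in your result points to an off-target effect, though it is the remaining uncertainty in assigning the phenotype to this protein.

I would read the result as a real redistribution of dendritic growth: knockdown neurons build a more compact arbor, with more branches near the soma and less distal reach, from about the same total length. That supports a role for S-SCAM in dendritic patterning, and degeneration is not a reasonable reading of it. Report the cell counts and intact morphology alongside the curves, and count primary dendrites and branch points to see where the extra crossings originate. Rescue with hairpin-resistant S-SCAM, or a second independent hairpin, would secure the attribution.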